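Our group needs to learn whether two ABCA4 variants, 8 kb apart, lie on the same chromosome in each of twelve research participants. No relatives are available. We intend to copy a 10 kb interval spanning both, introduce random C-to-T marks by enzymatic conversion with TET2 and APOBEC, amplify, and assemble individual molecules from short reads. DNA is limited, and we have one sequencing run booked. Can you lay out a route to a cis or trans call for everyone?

Every call depends on recovering molecules that span both variants, so give most attention to the PCR after conversion. With standard dNTPs, marked templates of this size yield little or no product. With 5-methyl-dCTP included, they amplify efficiently. If you drop it once the marks are made, you could spend scarce DNA repeating preparations that you wrongly believe are damaged.

1. Copy the interval using a 1:1 mixture of dCTP and 5-methyl-dCTP. Roughly 40–60% of the cytosines will be methylated at random.

2. Hold back an unconverted aliquot from each participant for sequencing.

3. Protect the methylated bases with TET2, then take APOBEC deamination to completion.

4. Choose nested primers outside both variants, at sites that largely escape conversion on one strand. Your long-range polymerase must tolerate both uracil in the template and the methylated nucleotide.

5. Pilot the amplification on one converted sample that you can spare. The benefit has only been noted in passing at one human region, with no established size or explanation, so check it at yours. Give half the sample standard dNTPs, and give the other half a mix containing 5-methyl-dCTP. You can try 1:1 first, although the optimum for this stage isn't known. Keep total cytosine nucleotide, magnesium and cycling identical, and compare the 10 kb bands. If both are absent, investigate the template's integrity, the primers and the polymerase before continuing.

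6. Amplify the participants' samples with the mix the pilot supports, then fragment and sequence. Methylcytosine pairs like cytosine, so the marks carry through. The product will be artificially methylated, so check your library preparation for methylation-sensitive steps.

7. Assemble reads by shared marks, restore the original bases using the unconverted data, and see whether the variants travel together. Look for agreement among independently marked molecules, since the additive's effect on fidelity is unresolved.

Commit all twelve samples to the additive if it gives more full-length product in the pilot. If the ordinary mix equals or beats it, use that.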